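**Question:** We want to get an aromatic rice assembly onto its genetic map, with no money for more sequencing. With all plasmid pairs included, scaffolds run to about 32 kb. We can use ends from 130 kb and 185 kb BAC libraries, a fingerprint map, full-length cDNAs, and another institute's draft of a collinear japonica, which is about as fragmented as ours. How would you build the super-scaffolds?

**Best answer:** Lay out your linking information by distance, and you'll see a hole between the size of your pieces and the length of your next links. Whenever links overshoot the nearest pieces, those pieces tend to be strung into separate chains, meshed like the teeth of two combs. Each comb treats the other's teeth as missing material.

Your libraries stride four to six scaffolds at a time. Going directly to them would bloat the assembly and separate true neighbours, even with dense ends, and fingerprints lack the resolution to repair it.

Fill that hole first, using the japonica draft. Its fragmentation is tolerable because it will often be continuous where yours is broken.

Align the two, setting the identity cutoff from the divergence of your single-copy sequence. Chain good hits into unique anchors, allowing small gaps for repeats that differ between cultivars. Join your scaffolds where they fall consecutively on a single japonica scaffold, with at least two pieces of evidence for each join. Use japonica only for order, orientation and rough gap lengths, so that every base remains your own cultivar's. After that, add the 130 kb library, then the 185 kb library, and finally anchor the result to the map.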